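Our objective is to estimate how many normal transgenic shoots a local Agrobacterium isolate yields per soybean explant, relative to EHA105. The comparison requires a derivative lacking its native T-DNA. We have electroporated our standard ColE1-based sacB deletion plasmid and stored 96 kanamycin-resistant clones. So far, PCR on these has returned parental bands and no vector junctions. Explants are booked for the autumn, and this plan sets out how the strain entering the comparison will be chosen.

Ordinarily we would resolve these clones on sucrose, but without integration they will keep their oncogenes, and tumorous growth would distort the shoot counts. We will instead supply a replicating donor, with excisable spectinomycin resistance and GFP inside the homology arms and sacB plus a red chromoprotein on its backbone. Following overnight growth without selection, sucrose-spectinomycin plates will enrich for replacements. Green isolates free of red will undergo flanking PCR, marker excision, sequencing, and gall and delivery tests before any shoots are compared. Recovery rates are unknown, so explant dates remain provisional.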